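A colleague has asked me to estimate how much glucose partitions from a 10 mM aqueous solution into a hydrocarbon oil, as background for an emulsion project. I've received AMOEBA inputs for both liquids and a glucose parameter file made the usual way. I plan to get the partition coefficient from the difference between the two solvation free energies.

My answer depends exponentially on that difference. The usual 0.6–0.7 scaling of hydroxyl oxygen quadrupoles, borrowed from small alcohols, weakens hydrogen bonding and leaves glucose's hydration roughly 5 kcal/mol less negative than the accepted but uncertain value. That alone could shift partitioning thousands-fold.

I'll compare the file with the gas-phase quadrupoles, divide every reduced component by its scaling factor, and use full strength in both liquids. Worse diffusion in concentrated solutions is a price I can accept at 10 mM. The oil leg remains unvalidated, so I'll seek independent partition data.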